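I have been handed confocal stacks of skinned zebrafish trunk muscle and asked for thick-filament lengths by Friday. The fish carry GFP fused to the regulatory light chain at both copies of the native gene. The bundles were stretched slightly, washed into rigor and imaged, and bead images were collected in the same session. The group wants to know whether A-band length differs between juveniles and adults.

My default is to fit each A-band as an evenly labeled bar with a central bare zone. Is there any reason to distrust that here?

There would be if labeled light chain had been partially exchanged into rigor muscle. Protein arriving from the bath tends to lodge outside filament overlap, probably because it gets in more easily there, and that brightens the filament center. Reports vary between labs, so with exchanged samples I would check the profiles for it.

These fish make the tagged protein themselves, though. It was assembled into the filaments in life, and nothing had to diffuse into the rigor lattice. The default stands.

I will estimate the point spread function from the beads and extract profiles along well-aligned myofibrils. Then I will fit intensity = background + amplitude × (bar convolved with the point spread function), leaving position and length free. The convolution accounts for the dim tips. After my usual look at the residuals, I will average lengths within each fish and compare the age groups.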